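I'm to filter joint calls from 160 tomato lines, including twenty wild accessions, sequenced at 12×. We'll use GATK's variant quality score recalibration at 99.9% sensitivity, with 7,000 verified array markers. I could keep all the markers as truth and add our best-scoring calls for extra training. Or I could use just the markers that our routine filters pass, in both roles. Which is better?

The first option promises to retain almost everything on a list drawn up without reference to our data. Under a promise like that, the worst-measured members fix the pass mark, however many good examples I add.

Here only seven markers could be rejected. Any other marker with ambiguous mapping or strand bias in our reads would have to pass, along with every call scoring as well. Those markers would probably distort the model too. I'd get a larger callset and might mistake likely false SNPs for better sensitivity.

I'll take the second option, since array verification doesn't show that we call a site well. From the marker records in our raw calls, I'll remove those with QD < 2, FS > 60, MQ < 40 or SOR > 3, after checking the distributions. The remainder will be both training and truth, at a prior of 13, for recalibrating the unfiltered callset.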